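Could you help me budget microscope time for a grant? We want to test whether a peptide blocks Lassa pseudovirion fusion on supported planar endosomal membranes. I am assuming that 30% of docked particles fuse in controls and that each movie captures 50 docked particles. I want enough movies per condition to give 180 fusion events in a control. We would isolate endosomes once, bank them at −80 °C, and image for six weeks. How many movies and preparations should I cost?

Budget for at least three isolations, each stored at 4 °C and used within two weeks. The frozen bank is the main risk to your proposal. Thawed endosomes can spread into faulty membranes where virus docks as usual but does not fuse, and extra microscope hours cannot make up for that. Put the storage temperature in the instructions for whoever does the isolations.

Next, allow for aging in the refrigerator. The number of movies is the target number of events divided by the product of efficiency and docked particles per movie. Fresh material needs 180 / (0.30 × 50), or 12 movies per condition. Expect to lose around a quarter of the fusion by the end of two weeks, which gives 180 / (0.225 × 50), or 16. Cost all conditions at 16.

Include time in every session to check membrane smoothness and run a vehicle control, and compare the peptide only with that control. The aging allowance has limited evidence behind it, so update your counts from the efficiencies you observe, and reserve money for a replacement isolation.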